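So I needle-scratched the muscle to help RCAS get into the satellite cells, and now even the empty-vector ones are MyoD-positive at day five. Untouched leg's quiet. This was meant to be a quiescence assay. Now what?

The scratch almost certainly activated them. Needle injury induces MyoD, and day five falls in the middle of repair. Next time, leave the muscle untouched and give concentrated RCAS by tail vein on three consecutive days, starting three days after any tamoxifen. RCAS favors dividing cells, but repeated dosing can label enough to score without injury. Three weeks later, labeled control cells should be nearly all Pax7-positive and under about 5% MyoD-positive. Success varies between labs, so pilot the yield with a TVA-negative control, and give EdU during dosing to see whether you're selecting dividing cells.

For mice already scratched, let the cells settle again. Harvest at least four weeks after injury, or six to eight if you can. Proceed once labeled empty-vector cells are under the basal lamina, Pax7-positive, and negative for MyoD and Ki67, with EdU uptake over the final week similar to the untouched leg. This measures return to quiescence, since your construct is active throughout repair. To test maintenance after injury, use an inducible construct and switch it on after recovery.

The inoculum could also be contributing, since concentrated producer-cell material can inflame muscle. Compare scratch plus vehicle, scratch plus empty vector, and gentle vector injection alone at day five. If virus adds activation, purify it through a sucrose cushion.

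If tail-vein labeling is too sparse, pilot EnvA-pseudotyped lentivirus with a fine needle, expect low yields, and score away from the track. Pax7-CreER with a floxed allele is cleaner, if one exists. Keep your day-five tissue, since it can show whether your construct affects activation or differentiation.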